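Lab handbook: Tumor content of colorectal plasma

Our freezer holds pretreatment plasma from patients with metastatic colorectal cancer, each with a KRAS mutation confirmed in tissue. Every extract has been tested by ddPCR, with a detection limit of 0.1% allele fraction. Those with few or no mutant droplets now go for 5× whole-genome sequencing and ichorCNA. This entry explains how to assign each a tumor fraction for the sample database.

Mutant droplets come from one locus, whereas ichorCNA reads gains and losses across the genome. A droplet-negative extract can therefore carry substantial tumor signal, and doubling the detection limit does not cap it at 0.2%.

1. Process known low-burden patient plasma and healthy plasma excluded from the normal panel alongside your samples. Donors alone can understate the background.
2. Take the range of their scores as our floor. It needs measuring because ichorCNA sometimes stalls near 5%, even at 6× with low-purity settings, yet often falls below 3% or to zero.
3. Correlate estimates with ddPCR within each quartile of positive allele fractions, since high values conceal poor agreement lower down. Enter values on any plateau as unquantifiable.
4. Flag negatives well above the floor as plausibly real. Check their profiles against tissue, neighboring draws and clinical course, because another algorithm using the same reads is not independent confirmation.
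5. Enter zeros as "not detected," since tumor DNA may still be present.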